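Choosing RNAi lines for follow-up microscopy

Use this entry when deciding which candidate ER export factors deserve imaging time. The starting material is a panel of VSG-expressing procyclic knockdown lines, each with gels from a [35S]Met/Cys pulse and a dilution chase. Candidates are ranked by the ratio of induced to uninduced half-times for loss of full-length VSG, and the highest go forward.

1. Verify that labeling stopped before ranking anything. Some such lines incorporate for up to 30 minutes after dilution, which inflates half-times and need not cancel in a ratio. How common this is remains uncertain.
2. Sample both induction states at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide (try 10–100 µg/mL final). Sum cellular and released VSG, because export can hide continued labeling.
3. Accept lines whose drug-free totals are flat. Investigate falling totals for degradation or poor recovery. Repeat those with rising totals, since normalizing to the peak overlooks transport already under way.
4. For repeats, pulse for 15 minutes at 10⁸ cells/mL, then add nine volumes of prewarmed medium containing the lowest effective dose. Mix and chill time zero immediately. Treat paired cultures identically so that their ratio is meaningful.
5. Fit three biological replicates of a four-hour chase to F(t) = exp(−kt). Rank using ln(2)/k with confidence intervals, since half-times beyond the chase are imprecise.
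6. Compare late decay with and without drug before combining rankings, because the inhibitor may affect trafficking.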